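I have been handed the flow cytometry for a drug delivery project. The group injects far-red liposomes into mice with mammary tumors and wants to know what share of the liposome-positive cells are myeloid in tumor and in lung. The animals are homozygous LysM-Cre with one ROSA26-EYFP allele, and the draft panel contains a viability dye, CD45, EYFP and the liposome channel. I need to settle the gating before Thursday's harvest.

A cell reads as yellow only after it recombines the reporter and accumulates enough fluorescence. In tumors that can be much rarer than in healthy blood, even with homozygous Cre. I might capture a fifth of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells, yet more lung neutrophils and virtually every alveolar macrophage. Tumor uptake would look falsely nonmyeloid. I will add surface markers and assign identity from those. The evidence is limited and inconsistent between labs, so I will also check each population's EYFP fraction in both tissues against a Cre-negative tumor bearer.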